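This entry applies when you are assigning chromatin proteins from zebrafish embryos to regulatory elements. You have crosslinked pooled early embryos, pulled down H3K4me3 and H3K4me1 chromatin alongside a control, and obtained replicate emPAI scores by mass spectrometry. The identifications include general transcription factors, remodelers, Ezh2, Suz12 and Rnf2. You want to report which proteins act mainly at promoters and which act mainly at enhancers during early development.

The standard approach equates a higher H3K4me3 score with promoters and a higher H3K4me1 score with enhancers, but it can misplace Polycomb proteins. Each score reflects every fragment the protein occupies. Polycomb reaches well beyond the centers of repressed promoters, across chromatin that can be equally poor in both marks. Watch for nearly level scores, with PRC2 narrowly and falsely classed as an enhancer binder.

To correct the table, enter the H3K4me3/H3K4me1 ratio next to each provisional assignment. Identify all zebrafish PRC1 and PRC2 subunits, including paralogs, and flag them as unreliable whichever way they lean. Note that their enhancer assignments may represent binding around repressed promoters. Treat other nearly level scores as ambiguous. Adding replicates will not solve the problem, because they recover the same regions.

This behavior is known from a single mouse embryonic stem cell line and needs rechecking in embryos. Use stage-matched ChIP-seq to examine both marks across each bound region and several kilobases of flank, and base your near-tie cutoff on the margins of the incorrect assignments.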